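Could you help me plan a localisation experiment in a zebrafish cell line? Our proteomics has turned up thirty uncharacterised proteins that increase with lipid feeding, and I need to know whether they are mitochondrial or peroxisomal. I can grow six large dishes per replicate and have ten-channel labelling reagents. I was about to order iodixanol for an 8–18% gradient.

Try stepped pelleting first. Your gradient sorts by density and may leave these organelles together, whereas pelleting can resolve them, probably by size. Impure pellets are acceptable because you are comparing distributions.

Lyse gently in isotonic sucrose, omitting detergent, and clear at 200 × g. Collect nine pellets at forces climbing to 120,000 × g, plus the supernatant. Multiplex them, scale each profile to total one and match it to markers.

Findings differ between labs and may not transfer to fish, so pilot both organelles' markers, alongside ER and lysosomal ones, their likeliest lookalikes.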